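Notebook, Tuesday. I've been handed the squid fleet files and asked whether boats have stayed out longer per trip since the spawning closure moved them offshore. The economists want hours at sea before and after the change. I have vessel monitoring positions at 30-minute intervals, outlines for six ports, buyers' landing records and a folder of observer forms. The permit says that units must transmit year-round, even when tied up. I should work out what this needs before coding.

My first thought is to cut wherever a track enters an outline. But that assumes the permit describes what the units actually do. If one sleeps through an unloading, I get two trips and a dock stay counted as one voyage, which would look just like the effect I'm seeking. Missing in-port endpoints can affect on the order of one trip in eight, though I need to count them for this fleet. Flags would only give me a list of unanswered cases.

So I'll remove impossible speeds, then tabulate gaps by place and period. If there are hardly any near ports, the outlines can do the splitting.

Failing that, each port gets its own zone for provisional boundaries, as does any floating buyer. I'll try 10 nautical miles and shrink it where squid boats fish or pass close in.

The essential question is whether a boat had time to stop while unheard. Spare time = gap − (d1 + d2)/v, with distances to port before and after the silence, and v as transit speed. If it was inbound before, outbound after and had time to unload, I'll split. At exposed ports I'll check speed too. I can't borrow another fleet's thresholds, so I'll tune them port by port on known trips.

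Landings, matched by vessel, dates and area, should back up those calls. Where the listed port is impossibly far away, I'll use the one nearest the last position.

Then I need dock times. Halving a gap could credit hours at the berth to the sea. I'll add distance divided by speed for small zones, and mean gap-free dock-to-boundary time, by port and direction, for large ones.

Last, I'll drop scraps of about four records or fewer and compare with the observer forms, allowing an hour. I'll plot mismatches, since the forms may be wrong, and inspect long trips, especially those with gaps over four hours. Anything shorter than about 200 minutes I can't time reliably.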